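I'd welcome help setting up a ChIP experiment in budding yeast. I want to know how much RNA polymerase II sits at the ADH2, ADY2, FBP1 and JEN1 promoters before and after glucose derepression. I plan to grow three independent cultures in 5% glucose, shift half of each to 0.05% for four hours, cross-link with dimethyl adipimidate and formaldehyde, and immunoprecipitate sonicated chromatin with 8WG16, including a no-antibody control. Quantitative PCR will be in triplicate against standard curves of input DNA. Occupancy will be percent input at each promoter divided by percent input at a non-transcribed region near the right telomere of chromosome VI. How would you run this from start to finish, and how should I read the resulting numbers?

Dividing by the telomeric signal cancels overall recovery differences between immunoprecipitations, but not differences between loci. Silent chromatin may shear differently and give less background than a promoter. Input correction and the no-antibody control address only part of this, so a repressed ratio of roughly two need not mean bound polymerase. However, a constant locus bias cancels in the comparison between conditions. The reference would have to change severalfold with glucose to mimic strong induction, which is unlikely and would show in its raw percent input.

The cultures could also respond differently to handling, because washing repressed cells without glucose starts derepression signalling within minutes. Rapid, cold harvesting with the respective glucose concentrations maintained until fixation should keep this small.

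Grow the cultures to an OD600 of about 0.5, fix half, and wash the rest into prewarmed 0.05% glucose medium for four hours. Cross-link in amine-free buffer with fresh 10 mM dimethyl adipimidate for about 45 minutes, then with 1% formaldehyde for a fixed period, starting with 15 to 20 minutes. Quench with glycine, bead-beat with protease inhibitors, and sonicate to 200 to 500 bp. Reserve input, incubate equal chromatin amounts overnight with or without 8WG16, and capture on protein A/G beads. Wash, elute, reverse the formaldehyde links at 65 °C, digest with proteinase K and purify the DNA. Quantify against each primer pair's input curve, correcting for the input fraction.

The design should work as planned. Calculate the promoter-to-telomere ratio for each sample, then the derepressed-to-repressed ratio within each culture. Expect values near background in high glucose and clear increases, roughly severalfold or more, after the shift. Because 8WG16 favours hypophosphorylated polymerase, these numbers describe relative promoter occupancy and do not measure transcription rate. Small enrichments under repression should not alone be read as poised polymerase.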